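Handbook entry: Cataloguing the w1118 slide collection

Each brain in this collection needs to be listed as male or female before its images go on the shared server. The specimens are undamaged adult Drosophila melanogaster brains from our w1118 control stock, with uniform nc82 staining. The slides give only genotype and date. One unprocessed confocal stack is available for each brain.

1. Study known males and females at equivalent depths, since informed observers achieve essentially perfect accuracy without registration.
2. Start at the ring (surrounding the mushroom body peduncle), arch (above the central complex) and junction (their lateral meeting point). These show male enlargement with greater statistical strength than DA1, the customary landmark.
3. Examine the pars intercerebralis at the dorsal midline, because it too is larger in males.
4. Consult DA1 only for support, because single cues lack established accuracy.
5. Catalogue brains with the enlarged pattern as male, and the remainder as female.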